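A prion researcher might reasonably assume that doubling the six weeks used for brain slices rich in prion protein would be ample for ordinary slices. Yet these lose neurons only after about twenty weeks. At twelve, a protective drug has nothing to prevent, and its worth cannot be judged.

Plant biologists make a comparable assumption when they give Agrobacterium two or three days to deliver genes. Impatiens bud clusters yield almost nothing in that time, but respond well after six or seven days. The reason is unknown. These systems share no known mechanism, only a cutoff taken from quicker material.

**A worked example**

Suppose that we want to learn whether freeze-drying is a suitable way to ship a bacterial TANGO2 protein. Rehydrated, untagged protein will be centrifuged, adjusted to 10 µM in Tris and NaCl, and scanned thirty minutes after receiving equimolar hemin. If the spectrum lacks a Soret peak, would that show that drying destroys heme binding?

Thirty minutes is an allowance suited to rapid heme binders, and it stands where the twelve weeks and three days stood. The rehydrated protein is the tissue that may simply need longer. The error runs toward apparent inactivity, so a sound shipping method could be abandoned. As with the slices, even untreated material might show nothing so early.

How long to wait must come from knowledge of this family. On evidence drawn largely from one bacterial member, the Soret peak near 412 nm can take more than four hours to emerge with ferric hemin. Unlike the tissue examples, this case also calls for a reductant, since DTT both advances and increases the signal. Compare dried and never-dried protein, each with and without 5 mM fresh DTT. Include protein alone and hemin alone under both conditions. Hold everything at 20 °C in darkness, and scan hourly for six hours before reporting that binding is lost.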